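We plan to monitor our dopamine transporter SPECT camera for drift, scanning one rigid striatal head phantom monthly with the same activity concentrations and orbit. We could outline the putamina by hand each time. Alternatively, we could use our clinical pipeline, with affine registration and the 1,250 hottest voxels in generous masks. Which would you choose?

The pipeline's score responds to size as well as uptake, and such scores can misrank subjects. In fungus-infected Arabidopsis, similarly, stunting can misrank resistance, probably because it also reflects how fast each family develops.

In patients, striatal volume scales as intracranial volume^0.4. Affine registration thus leaves small heads with oversized striata, whose hottest cores give inflated ratios unless the count is scaled by DET^0.6, DET being the native-to-template determinant.

But that distortion needs heads of different sizes, and you have one head that never changes. The count covers the same share of its striatum every month. Use the pipeline as it stands, which also spares you the variability of hand drawing, and chart each ratio against the phantom's baseline.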